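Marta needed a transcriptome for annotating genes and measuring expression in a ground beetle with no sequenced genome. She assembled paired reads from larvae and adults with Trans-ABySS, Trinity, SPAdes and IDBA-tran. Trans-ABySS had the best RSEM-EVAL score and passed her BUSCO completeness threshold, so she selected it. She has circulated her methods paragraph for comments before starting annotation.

The choice may be defensible, but these two checks do not establish it. RSEM-EVAL tracks completeness, and despite its size penalty, an assembly carrying roughly twice the redundancy can score about as well as a leaner one with more full-length genes. Misassemblies can also escape lightly. The BUSCO threshold shares the weakness, because duplicated genes count as complete.

By adopting that score, Marta had largely committed to Trans-ABySS or Trinity already. TransRate might put them last, since it emphasizes correctness and low duplication. It cannot serve as sole judge either, because it tolerates fragmented genes. The two sometimes agree, and reports from different labs conflict, so she should find out how they behave on her beetle.

I suggest the following revision.

1. Give all four assemblies a 200-base minimum, then run both scorers on the same reads.
2. List single-copy, duplicated, fragmented and missing BUSCOs individually.
3. Compare duplicated BUSCOs and TransRate's uncovered-base fraction across candidates. Lean assemblies may have a few percent duplicated BUSCOs and bloated ones around a third, although true paralogs and isoforms contribute.
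4. Compare complete BUSCOs and the number of known insect proteins recovered almost whole within one contig. Coverage summed over contigs would make fragments look complete.
5. Set aside plainly incomplete or fragmented candidates, then select the least redundant of those with similar completeness. This is the step most likely to change her decision.
6. If only redundant assemblies are complete enough, cluster them and repeat every measurement. Duplication should fall while complete genes stay. RSEM-EVAL may worsen even after a useful cleanup.
7. Review contigs matching unrelated proteins, since a lean assembly can still contain chimeras.

Her paragraph should give both scores and the trade-off she chose. It should not claim improved expression accuracy, because that benefit of this rule is untested.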